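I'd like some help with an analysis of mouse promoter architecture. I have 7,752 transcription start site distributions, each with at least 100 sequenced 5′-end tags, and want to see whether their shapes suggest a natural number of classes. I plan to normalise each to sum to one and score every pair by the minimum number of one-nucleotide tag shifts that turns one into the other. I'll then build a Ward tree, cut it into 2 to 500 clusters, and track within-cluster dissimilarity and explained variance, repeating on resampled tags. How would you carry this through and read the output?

Ward's method will divide even a continuum into tidy groups, so the tree alone proves little. You are reading the whole curve, however, and large, well-separated classes should show under any sensible clustering method. Changing the method would mostly move boundaries, so Ward is a reasonable choice.

Orient the profiles by strand and align them consistently, for example on the median tag, so that distance reflects shape. Your score is the one-dimensional earth mover's distance, calculated as the summed absolute difference between cumulative distributions. Roughly 30 million pairs is manageable. Its square root is Euclidean, which suits Ward.

Plot both measures against cluster number on a logarithmic axis, with bands from the resampled tags. A natural number appears as an abrupt flattening at the same cut across resamples, with stable membership and distinct average profiles. Steep early gains followed by smoothly diminishing returns are what a continuum produces, so a rounded bend is not a class count. In that case, report graded variation and treat any cut as a convenient summary.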